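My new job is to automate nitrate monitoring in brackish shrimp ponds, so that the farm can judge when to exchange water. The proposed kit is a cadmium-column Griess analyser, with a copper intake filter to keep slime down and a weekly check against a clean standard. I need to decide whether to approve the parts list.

I cannot approve that filter. In estuarine water, copper filters rob these analysers of a fifth to most of their signal, and they also lower readings in artificial seawater with added glutathione. Whether shrimp ponds behave alike is untested as far as I know, but the weekly check would not tell me, because clean standards escape the effect with cadmium reduction.

Should the farm need to retain any copper, a guard included, I will test it against plastic using freshly drawn pond water. I am changing the order to an all-plastic intake.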